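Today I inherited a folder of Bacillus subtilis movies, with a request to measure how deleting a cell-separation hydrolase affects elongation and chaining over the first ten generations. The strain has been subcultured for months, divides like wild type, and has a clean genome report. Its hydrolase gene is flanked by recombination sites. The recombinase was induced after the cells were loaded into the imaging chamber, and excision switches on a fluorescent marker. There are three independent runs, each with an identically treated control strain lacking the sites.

Chain lengths in a separation mutant can depend on how long it has been propagated without its enzyme. Within a handful of passages, much of the defect can fade with no suppressor visible by sequencing. The evidence for that is narrow, but if this were a deletion strain kept on the bench for months, I would want fresh isolates to compare with their descendants.

Here, though, the gene was removed in the imaging chamber. During those months of subculture it was intact and the cells divided normally. The movies cover the very first generations without it, so there is no earlier, sicker stage that I could have missed. Ordinary lineage analysis will answer the question.

1. I'll choose fields without regard to how the cells look and identify lineages in which the marker comes on after induction.

2. I'll align those lineages to marker onset, noting that fluorescence lags a little behind excision, and take control lineages from the same time window.

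3. I'll measure cell length in each frame and calculate elongation rate as the slope of the natural logarithm of length against time. The length doubling time is ln 2 divided by that slope.

4. I'll count cells per chain at each generation and plot the whole distribution. Chains that leave the field will be recorded as minimum lengths, and unresolved clumps will get their own category.

5. I'll compare mutant and control within each run, keeping growth and chaining as separate outcomes. The three runs are my replicates, since related cells in one chamber are not independent.

6. I'll plot both effects against generations since marker onset, because inherited enzyme may keep cells separating for a while.

The write-up will describe the effect of the deletion over its first ten generations, as requested. I need no new strains or passaging experiment, so I can start on segmentation this afternoon.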